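A test recognises a feature, and anything lacking that feature escapes it, even a true member of the family you are counting. Take R-loops, where RNA pairs with DNA and pushes one strand aside. People count them as the gel signal that RNase H destroys. But some with a quadruplex in the displaced strand resist, probably owing to that fold's stability, so the undercount varies with sequence.

Now let's design a blot.

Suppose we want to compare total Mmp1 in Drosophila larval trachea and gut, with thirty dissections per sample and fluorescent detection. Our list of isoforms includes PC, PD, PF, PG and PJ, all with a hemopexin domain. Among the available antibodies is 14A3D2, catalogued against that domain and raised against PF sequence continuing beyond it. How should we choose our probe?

Binding by the antibody takes the place of digestion, and an isoform without the epitope is our resistant R-loop. A tissue rich in that isoform would seem poor in Mmp1. The R-loops can still be counted in an undigested lane, but our missed protein gives no band, so we need another detector.

Start by translating the isoforms and laying each against the entire immunogen. Five names become three proteins, since PD, PF and PG are identical. PC matches them for about 30 residues after the domain, and PJ does not. Alignment alone cannot tell you which partial matches bind. In fact, 14A3D2 detects PF and PC but not PJ, which points to an epitope in that short stretch. For totals, choose an antibody whose whole immunogen is common to all three, and confirm comparable responses using separately expressed, tagged proteins.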